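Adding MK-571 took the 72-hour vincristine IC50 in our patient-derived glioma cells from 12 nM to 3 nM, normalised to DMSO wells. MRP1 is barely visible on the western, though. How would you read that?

I'd read it as possible sensitisation that you can't yet attribute to MRP1. MK-571 isn't selective at the usual 20 to 50 µM, and normalising to DMSO folds any effect of the inhibitor alone into the combination curve. I'd consider these explanations, in order:

1. MK-571 is reducing growth by itself. Renormalise the combination to wells with MK-571 alone and refit with a free top and bottom. If the curve starts well below 100% and the shift disappears, you have added toxicity. Titrate from about 5 to 50 µM and use a dose that leaves at least 90% viability at 72 hours.

2. A little MRP1 is enough. Low basal levels can affect vincristine sensitivity, and westerns easily underestimate this protein because it aggregates on boiling and transfers poorly. Warm samples at 37 °C for 30 minutes, use wet transfer and run A549 lysate as a positive control, looking for a broad band near 190 kDa.

3. MK-571 is acting elsewhere. It inhibits other MRPs and the CysLT1 receptor, and may affect P-gp at high doses. Test tariquidar at about 100 nM for a P-gp contribution, and include cisplatin as a poor MRP1 substrate to look for general sensitisation.

Start with the renormalisation, since you may already have the data. If you lack inhibitor-only wells, the plateau at the lowest vincristine doses gives a rough substitute.

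If the shift survives in three independent experiments, test whether MK-571 increases calcein retention after calcein-AM loading, which reports transport before growth effects develop. The deciding experiment is ABCC1 knockout or knockdown. If MRP1 is responsible, losing it should lower the vincristine IC50 and largely remove the further effect of MK-571. If the cells are hard to manipulate, reversan offers supporting evidence, although it also inhibits P-gp.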